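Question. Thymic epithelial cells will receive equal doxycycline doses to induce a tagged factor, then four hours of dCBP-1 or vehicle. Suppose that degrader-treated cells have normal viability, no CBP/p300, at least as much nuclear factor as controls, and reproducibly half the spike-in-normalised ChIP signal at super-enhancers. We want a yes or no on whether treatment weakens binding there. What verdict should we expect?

Model answer. Uneven sample recovery might be suspected, but the spike-in accounts for it. The design does perturb cells that must also produce the measured protein, and a change in production can distort the apparent effect. CBP/p300 degradation can raise transgene expression, potentially hiding weaker binding behind an unchanged signal. Interpreting such a signal requires titrating the inducer to match abundance, which spike-ins cannot do.

To overturn this verdict, however, production would have to explain the fall. The treated cells have at least as much factor, and any excess would tend to lift their signal. It could make the loss look smaller, but would not create it.

The expected verdict is yes. Since only direction is wanted, keep the equal doses and report that treatment weakens binding at super-enhancers, without titrating.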